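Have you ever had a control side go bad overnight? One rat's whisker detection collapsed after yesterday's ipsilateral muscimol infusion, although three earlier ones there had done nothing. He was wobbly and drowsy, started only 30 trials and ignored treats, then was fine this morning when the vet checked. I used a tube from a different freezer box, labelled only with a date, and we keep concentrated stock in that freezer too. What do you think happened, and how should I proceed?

My best bet is that he got concentrated stock, or a stronger dilution than intended. Wobbliness, drowsiness and ignoring treats, with recovery overnight, fit muscimol acting well beyond the target. That session tells you he was sedated and says little about whether the side is a good control.

The next possibility is that a normal dose reached the ventricle or leaked into the surrounding CSF, through a shifted guide or an overlong injector. A wrong pump or syringe setting could also have delivered too much. Check the settings, measure the injector's projection and make sure the headcap is firm.

Set the tube aside and match its date to the preparation records, or ask whoever made it. If that doesn't settle it, an analytical facility can measure the concentration. Make fresh aliquots at your protocol's concentration, label them with drug, concentration, date and initials, and store the stock separately in differently coloured tubes. Check whether any other animal was dosed from that box.

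Tell the vet about the possible overdose and record it as your protocol requires. Give him a few days without infusions, watching his weight and gait, until he has two normal baseline sessions. Then run saline on that side, followed on another day by fresh muscimol at the usual dose. Watch him walk and offer a treat before each session, and call the vet promptly if the signs return, urgently if he is cold, hard to rouse or breathing slowly.

If both sessions are uneventful, carry on, and exclude yesterday's with the reason documented. Trouble after saline points to the cannula, tissue damage or the procedure itself. If only muscimol sedates him again, suspect spread, stop infusing there and check the placement histologically at the end.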